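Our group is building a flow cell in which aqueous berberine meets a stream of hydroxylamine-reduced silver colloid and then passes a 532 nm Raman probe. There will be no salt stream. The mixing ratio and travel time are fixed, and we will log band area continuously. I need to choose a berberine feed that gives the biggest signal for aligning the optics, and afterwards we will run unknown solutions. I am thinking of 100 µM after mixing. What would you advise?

Choose the feed by scanning it, starting with mixed concentrations of 0.1, 0.5, 1, 5, 10 and 100 µM. In ordinary mixtures with this colloid, berberine gives its strongest signal near 1 µM and only a low plateau at 10–100 µM. That holds at 532 nm too. Your cell mixes differently, so let the scan locate its own maximum.

Change the feed concentration while leaving the pump rates alone, which keeps the colloid proportion and time after mixing equal. Use one colloid batch, flush between feeds, and compare a single resolved band, for example 1242–1308 cm⁻¹.

The same curve affects your unknowns, because a modest reading could come from either side of the maximum. Feed each as closely spaced dilutions against fresh colloid, since one large jump can skip the peak. A steady decrease from the first dilution lets you calibrate in that range. An increase or a flat response means you must map the curve before quoting a concentration.

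Drop the 100 µM plan and align with whichever feed gives the largest area.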